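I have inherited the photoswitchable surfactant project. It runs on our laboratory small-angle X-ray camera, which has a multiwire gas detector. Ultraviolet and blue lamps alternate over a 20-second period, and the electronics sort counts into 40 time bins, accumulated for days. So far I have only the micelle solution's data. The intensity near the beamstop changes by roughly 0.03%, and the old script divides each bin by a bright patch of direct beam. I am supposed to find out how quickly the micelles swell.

Before I believe in swelling, I need to know what the detector does by itself. Multiwire readout can impose a ripple synchronized with the bins, shifting in phase from row to row. About 0.07% per pixel is possible, although that figure rests on a single neutron detector and I must measure ours.

The bright patch covers too few rows for those phases to cancel. Its ripple would look like changing transmission, so dividing by it would stamp the error onto every Q. I am removing that step and realigning the beamstop, since the ripple can also travel along the wires into my lowest angles.

Taking away the cycle average cannot remove something that repeats every cycle. I therefore need solvent alone, counted comparably, with the same lamps, trigger, 40 bins and final geometry as a fresh micelle run. On a shared scale, I will calculate Z = I(Q,bin) − ⟨I(Q)⟩ for each and fit the kinetics to Z(micelles) − Z(solvent).

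I will also map the patch's phase pixel by pixel. A regular staircase across rows would implicate the electronics.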